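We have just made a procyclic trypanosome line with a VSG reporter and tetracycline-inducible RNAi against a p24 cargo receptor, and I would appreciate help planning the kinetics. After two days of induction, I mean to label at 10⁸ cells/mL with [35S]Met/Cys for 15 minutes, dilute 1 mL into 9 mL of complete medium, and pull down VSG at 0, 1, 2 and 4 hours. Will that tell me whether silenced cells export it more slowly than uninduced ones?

It can, provided your pulse ends when you think it does. Plan to have cycloheximide in those 9 mL, prewarmed, and put the zero sample on ice straight after mixing. Some lines like yours keep making radioactive VSG for up to 30 minutes after dilution, which disguises its departure and stretches the half-time. Your schedule would skip that whole interval.

Other lines do fine without the drug, and the problem has had little replication, so let a pilot decide. Chase induced and uninduced cells for 0, 5, 10, 20 and 30 minutes, with no drug and with trial doses of 10–100 µg/mL final. Pull down from the medium too, and add the released fragment to the full-length signal. If that total increases without drug, give both cultures the lowest dose that flattens it. If it is already flat, use plain medium.

Then run three biological replicates for four hours, fit the full-length fraction to exp(−kt), and compare ln(2)/k with confidence intervals. Treat half-times longer than the chase as imprecise. Carry a drug-free culture alongside each condition, because a different late decay rate would suggest that the inhibitor affects export.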